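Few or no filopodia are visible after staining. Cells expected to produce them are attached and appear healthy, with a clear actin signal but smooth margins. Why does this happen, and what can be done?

The likeliest cause is that the filopodia were lost during washing or fixation. They retract in cold buffer and break easily, while sturdier actin structures survive and stain well.

To check, look at live cells by phase contrast or DIC at 60x or more, then revisit the same field after fixation.

- If filopodia disappear on fixation, skip the PBS rinse and fix for 15 minutes in 4% methanol-free formaldehyde with 4% sucrose at 37°C. Permeabilize with 0.1% Triton X-100 for 3 to 5 minutes, pipette against the wall and never let the coverslip dry. If losses continue, add 0.1 to 0.2% glutaraldehyde, then quench with fresh 1 mg/mL sodium borohydride.
- If they survive but are missing in fluorescence, they are probably too dim. Use fresh phalloidin and a high-NA oil objective, focus at the glass and expose for the margin, even if the cell body saturates.
- If live cells also lack them, culture conditions are the likely cause. Plate at 30 to 40% confluence to leave free edges, or replate on 10 µg/mL fibronectin and fix after 20 to 60 minutes, during spreading.
- If those cells are very flat with dense stress fibers, compare poly-L-lysine or bare glass, with controls on each. Strong adhesion to fibronectin can mask filopodia in some cells, such as fibroblasts lacking capping protein, possibly by raising membrane tension.

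Include a positive control next time, such as cells expressing GFP-myosin X. If only these show filopodia, the protocol works and your cells probably need a stimulus or a different substrate.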